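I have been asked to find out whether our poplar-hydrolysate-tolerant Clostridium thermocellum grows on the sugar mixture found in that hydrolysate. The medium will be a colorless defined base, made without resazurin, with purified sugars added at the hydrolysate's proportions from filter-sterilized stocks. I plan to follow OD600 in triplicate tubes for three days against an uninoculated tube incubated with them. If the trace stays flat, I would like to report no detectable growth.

An OD600 trace comes from two things added together, scattering by cells and absorbance by whatever is dissolved. The blank removes the second as long as it is the same in both tubes.

I remember that this fails in real poplar hydrolysate, which C. thermocellum can lighten until the culture reads below its blank. That is inferred from negative values and visible fading, without measured color. But it requires a medium with color to lose. Mine contains purified sugars in a colorless base. There are no colored hydrolysate compounds for the cells to degrade, and no hydrolysate pigment or resazurin to respond to pH or redox changes. The strain's history does not alter that.

So I will use the ordinary method. I will inoculate the three tubes equally, take a time-zero reading, and zero on the uninoculated tube at each time point. I will plot the mean and spread over three days. A rise will count as growth, and I will report a flat trace as no detectable growth on this sugar mixture.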